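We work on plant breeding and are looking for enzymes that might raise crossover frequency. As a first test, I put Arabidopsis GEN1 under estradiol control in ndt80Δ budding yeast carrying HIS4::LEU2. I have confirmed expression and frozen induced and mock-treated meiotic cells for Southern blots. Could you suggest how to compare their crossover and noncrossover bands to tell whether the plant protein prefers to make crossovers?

Use those pellets to check activity, but measure preference in cells that have stopped making breaks. Breakage continues during ndt80Δ arrest and steadily yields noncrossovers. GEN1 may cut their precursors, so subtracting the mock culture could create a crossover preference that isn't real.

Introduce REC104-FRB with RPL13A-FKBP12, fpr1Δ and tor1-1. Once Zip1 staining shows 80–85% of cells fully synapsed, around seven hours, add 1 µg/mL rapamycin to block further breakage. About an hour later, take a baseline sample and add 4 µM β-estradiol. Sample until twelve hours.

Above all, keep a portion with rapamycin only and verify that its junctions and both products stay level. Otherwise, check Rec104 depletion and postpone induction.

Quantify XhoI/NgoMIV products as percentages of lane signal. In the doubly treated culture, divide the crossover gain since baseline by the noncrossover gain, and confirm junction loss in psoralen-crosslinked XhoI digests. A ratio near one means no clear preference.

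This detects strong bias at one yeast hotspot, so any promising enzyme still needs testing in plants.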